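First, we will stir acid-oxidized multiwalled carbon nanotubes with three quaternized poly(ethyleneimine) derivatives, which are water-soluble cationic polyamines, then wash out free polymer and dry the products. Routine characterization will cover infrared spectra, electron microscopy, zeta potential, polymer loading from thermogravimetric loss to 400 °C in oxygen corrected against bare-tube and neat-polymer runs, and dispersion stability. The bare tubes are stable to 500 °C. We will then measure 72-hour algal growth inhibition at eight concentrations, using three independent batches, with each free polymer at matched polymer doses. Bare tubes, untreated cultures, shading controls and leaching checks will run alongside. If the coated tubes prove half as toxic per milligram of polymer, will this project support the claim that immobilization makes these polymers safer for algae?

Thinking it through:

The claim rests on toxicity divided by polymer mass, so both numbers have to be right. On the toxicity side, black tubes intercept light and could slow growth, but shading controls and bare tubes address that, and leftover shading would make the coating look more harmful. Polymer could also escape during exposure, which the leaching checks cover. Neither seems likely to manufacture a safety benefit.

During coating and washing, some counterions will leave as the polymer pairs with surface carboxylates. A milligram of bound polymer is therefore not quite a milligram of the free salt. That should be a modest shift, and it gives the bound material more cationic groups per milligram, so it would not explain halved toxicity.

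The furnace troubles me more. Subtracting separate bare-tube and neat-polymer runs assumes that each component burns the same way when they are combined. Yet the coated tubes carry a fuel directly on their defective walls, in oxygen. Its decomposition can release heat and reactive species, and coating can change both packing and any catalytic salt residues. Tube carbon might then start burning below 400 °C, even though bare tubes survive to 500 °C. Neither reference run would reveal that, and the lost carbon would be counted as polymer.

How much would it take? If 100 mg of product holds 15 mg of polymer, burning about 15 of the remaining 85 mg doubles the apparent loading. The algae would receive half the stated polymer dose, and unchanged toxicity would appear halved. All three batches would share the error, while infrared spectra and zeta potential would confirm a coating without measuring its amount.

As it stands, I would not consider the claim secure. I can't say that early burning will occur, but it is plausible and could account for the entire effect. Measure loading by elemental nitrogen analysis, referenced to bare tubes and each neat polymer, and match doses using those values. If the twofold advantage survives, the claim is supported for these test conditions.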